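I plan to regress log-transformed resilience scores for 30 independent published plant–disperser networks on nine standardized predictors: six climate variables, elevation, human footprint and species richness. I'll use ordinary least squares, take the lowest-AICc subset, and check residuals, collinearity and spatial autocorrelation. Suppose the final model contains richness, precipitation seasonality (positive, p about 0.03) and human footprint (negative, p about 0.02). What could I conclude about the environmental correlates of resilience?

A resilience score responds to the size and recorded links of a network, so sampling effort can mimic ecology. Including richness absorbs some of this, and the remainder would bias the slopes only if effort tracked climate or footprint, which the description does not establish.

The larger concern is what would appear if environment had no effect. Nine predictors offer 512 subsets for only 30 observations, and the final p-values ignore that search. With eight irrelevant, roughly independent environmental predictors, the chance of at least one reaching p below 0.05 is about one in three. Two together are less common, but selection favours chance combinations that shrink the residual variance, inflating coefficients and narrowing intervals. A correction of only about two- to threefold would remove both results, while a rough eightfold allowance gives 0.24 and 0.16. Clean residual, collinearity and spatial checks cannot reveal this bias.

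Higher resilience with seasonal rainfall and lower resilience with human footprint are therefore exploratory hypotheses, with probably exaggerated effects, and neither is an established correlate. Report the full model and coefficients averaged across all subsets, and repeat the entire selection on responses simulated from a richness-only model. Support for one or both will probably weaken.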